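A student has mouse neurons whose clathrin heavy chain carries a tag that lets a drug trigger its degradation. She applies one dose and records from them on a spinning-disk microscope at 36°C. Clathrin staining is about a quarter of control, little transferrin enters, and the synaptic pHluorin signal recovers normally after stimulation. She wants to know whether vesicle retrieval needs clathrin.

**Does the transferrin block establish sufficient depletion?**

No. Transferrin uptake fails earlier. Retrieval can remain nearly normal with a quarter of clathrin left, yet collapse at about an eighth, even at body temperature.

**What should she do next?**

She should vary the dose until 10% or less remains, measure clathrin at each dose, and plot uptake and retrieval rate against it.

**Can she assume those thresholds apply?**

No. Findings differ between labs, so she must locate her own. If retrieval never slows, she has shown only tolerance of the depletion reached.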